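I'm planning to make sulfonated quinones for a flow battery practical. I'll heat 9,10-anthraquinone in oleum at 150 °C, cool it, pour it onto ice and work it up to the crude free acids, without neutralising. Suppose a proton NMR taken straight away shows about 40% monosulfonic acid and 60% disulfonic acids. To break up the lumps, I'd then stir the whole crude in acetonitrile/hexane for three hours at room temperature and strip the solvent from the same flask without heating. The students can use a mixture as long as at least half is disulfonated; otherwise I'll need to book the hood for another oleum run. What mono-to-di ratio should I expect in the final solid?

You begin with about forty parts mono to sixty parts di. For that ratio to change, either sulfonic acid groups must be added or removed, or one component must leave the flask.

Removal deserves a thought, because aromatic sulfonation is reversible and your unneutralised crude will probably retain sulfuric acid and water. However, the familiar examples of desulfonation involve hot aqueous acid or electron-rich rings. The reaction requires protonation of the carbon bearing the sulfonic group, and anthraquinone's two carbonyls make that very unfavourable. A ring that needed oleum at 150 °C to react should not shed its substituents in three hours at room temperature.

Could sulfonation continue instead? Pouring onto ice destroys the free sulfur trioxide, and the remaining cold, wet acid is far too weak a sulfonating agent for this ring. Stripping the solvent without heat will not regenerate oleum.

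Next comes the stirring itself. We usually expect trituration to change a composition, but that is because we normally filter or decant the liquid. Here you evaporate from the same flask. Even if acetonitrile dissolves one acid preferentially, or the two solvents form separate layers, both kinds of sulfonic acid are involatile and end up back in the residue.

Residual acid could hydrolyse a little acetonitrile to acetamide, and retained water could leave the product sticky. Those would affect how much quinone a weighed portion contains, but would not alter the ratio. Dissolved material may also dry as a crust with a different composition from the solid beneath, which could mislead you if you sampled only that spot.

Provided the integrals were divided by their proton counts, your sixty percent is a mole fraction. It corresponds to about two thirds of the quinone by mass, so it passes your threshold either way.

Expect about 40% mono and 60% di in the final solid. I am very confident of that, and would not book another oleum run. Just scrape down the flask and mix the whole batch well before dividing it among the students.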